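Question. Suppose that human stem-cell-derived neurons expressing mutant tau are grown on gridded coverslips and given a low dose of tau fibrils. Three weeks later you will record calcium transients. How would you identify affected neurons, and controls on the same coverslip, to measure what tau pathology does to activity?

Model answer. Controls will be defined by a missing signal, so the preparation must preserve that signal. Treatments that remove material take weakly held components first, leaving them apparently absent. When EDTA splits ribosomes, for example, some true ribosomal proteins fall off and look unassociated.

The customary detergent extraction could likewise leave inclusions but erase earlier pathology. Impaired cells counted as controls would then shrink the measured effect. Extraction can hide widespread seed-induced staining in P301S transgenic neurons, but labs' results vary, and in human cells this is only a suspicion.

Pilot seeded and unseeded cultures, fixing in detergent-free 4% paraformaldehyde before permeabilising and staining phospho-tau with AT8. If staining separates them, classify without extraction, scoring diffuse or punctate signal above the unseeded baseline as early pathology. If both stain strongly, identify inclusions with MC1, pFTAA or extraction, and omit that class. Either way, check that negative neighbours behave like unseeded tau-expressing neurons.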